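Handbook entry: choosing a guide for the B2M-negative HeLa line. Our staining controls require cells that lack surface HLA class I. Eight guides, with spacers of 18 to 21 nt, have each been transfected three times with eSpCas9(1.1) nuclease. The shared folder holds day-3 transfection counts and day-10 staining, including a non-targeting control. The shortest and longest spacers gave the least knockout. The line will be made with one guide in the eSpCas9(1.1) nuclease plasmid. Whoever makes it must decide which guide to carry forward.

The enzyme that will make this line is the one used in the screen. Nuclease rankings can mislead when guides are destined for a D10A nickase pair, where a weak cutter, even one with a shortened or extended spacer, may do well with a partner. Here the screen measured exactly the activity required, so take its winner.

1. Score each well as (knockout fraction − non-targeting background) / transfected fraction. This keeps uneven delivery from passing for a difference between guides.
2. Rank guides by mean score and set the weak ones aside, including the short and long spacers. They would face the same nuclease again, and a nickase screen would not inform this choice.
3. Treat differences within replicate variation as ties, and prefer the guide with fewer predicted off-targets. A lead that small may be noise.
4. Repeat the winner and sequence an amplicon across its cut site, because staining alone does not identify the edit.
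5. Isolate and genotype clones, since an edited pool can still contain intact alleles.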